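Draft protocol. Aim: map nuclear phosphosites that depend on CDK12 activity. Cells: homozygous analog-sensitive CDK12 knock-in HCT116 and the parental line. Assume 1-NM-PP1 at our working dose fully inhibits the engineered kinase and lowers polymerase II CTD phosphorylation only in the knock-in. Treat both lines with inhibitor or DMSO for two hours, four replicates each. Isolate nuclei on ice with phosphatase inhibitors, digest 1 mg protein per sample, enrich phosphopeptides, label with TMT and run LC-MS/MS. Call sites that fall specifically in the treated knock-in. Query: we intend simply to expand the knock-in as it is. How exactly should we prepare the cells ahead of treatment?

Ordinary expansion of asynchronous cells is the natural choice here, so I am looking for a concrete way it could hide or mimic CDK12 dependence. Residual wild-type kinase would mask inhibition, but the knock-in is homozygous and full inhibition is given. The edit is in the genome, so there is no construct to induce, no selection to maintain and no endogenous copy to deplete.

Might the cells need synchronising? Loss of CDK12 activity eventually reduces expression of replication and repair genes and disturbs cell cycle progression, which would change many nuclear phosphosites. Two hours should allow little redistribution between phases, however. Serum starvation or a thymidine block would introduce substantial signalling changes of its own, so I see more harm than benefit.

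The gatekeeper mutation could weaken the kinase, and the clone may have adapted or drifted from its parent. Yet CTD phosphorylation still falls with inhibitor, indicating that the engineered enzyme is contributing activity. Each line has its own DMSO baseline, and the treated parental cells account for most off-target effects. CDK13 may sustain some shared sites, but removing it would change the question being asked.

Finally, the measurement imposes no special culture requirement. TMT labels peptides after digestion, so isotope medium and dialysed serum are unnecessary. Obtaining a milligram of nuclear protein is simply a matter of growing enough dishes.

I am reasonably confident that expanding the knock-in as it is will work. I would grow it alongside the parental line in the same usual complete medium, seed four separate replicate cultures per condition about two days ahead, and treat during exponential growth at roughly 70 percent confluence, adding inhibitor or matched DMSO to the existing medium. No special pretreatment is needed.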